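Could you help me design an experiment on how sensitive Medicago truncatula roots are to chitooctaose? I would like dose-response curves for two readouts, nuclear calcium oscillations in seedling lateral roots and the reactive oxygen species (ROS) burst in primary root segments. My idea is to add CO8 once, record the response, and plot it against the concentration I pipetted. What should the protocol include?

Above all, pretreat roots with 1 mM acetazolamide for 30 minutes and keep it at 1 mM with the CO8, beside a solvent control. Medicago lateral roots clear about half of the added CO8 in 10 minutes, so what you pipette is only a starting dose. Root chitinases are the likely cause, and this chitinase inhibitor gives partial protection.

1. Give control roots 0.1% DMSO on the same schedule, and match solvent in every solution.

2. For calcium, run all doses under both conditions. With the drug, oscillations begin earlier and need less CO8. It produces none by itself.

3. For ROS, run a check before the dose series. The drug strengthens the burst of primary root segments at 1 µM CO8, but it also inhibits carbonic anhydrases and might raise responsiveness generally. Choose doses of CO8 and the non-chitin elicitor flg22 that give clear, submaximal bursts. Test both, plus blanks and tissue-free peroxide wells, with and without acetazolamide at matched pH.

4. If only the CO8 response rises, preservation is the likelier explanation, and you should keep both conditions. If the flg22 or peroxide signal changes, do not estimate ROS sensitivity with the drug. If nothing changes, leave it out of the ROS assays, though CO8 may still be disappearing. None of these outcomes settles why calcium responses change.

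5. Follow CO8 roughly by MALDI-TOF mass spectrometry of timed samples, since your segments and volumes need not lose it at the same rate. Where it stays steady, omit the inhibitor. Where it falls, do not rescale the doses, because fragments of four or more sugar units still stimulate the root.

6. Label your axes as starting concentration. Present each acetazolamide curve as the response with the drug, without calling it the true sensitivity, and put its DMSO curve next to it.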